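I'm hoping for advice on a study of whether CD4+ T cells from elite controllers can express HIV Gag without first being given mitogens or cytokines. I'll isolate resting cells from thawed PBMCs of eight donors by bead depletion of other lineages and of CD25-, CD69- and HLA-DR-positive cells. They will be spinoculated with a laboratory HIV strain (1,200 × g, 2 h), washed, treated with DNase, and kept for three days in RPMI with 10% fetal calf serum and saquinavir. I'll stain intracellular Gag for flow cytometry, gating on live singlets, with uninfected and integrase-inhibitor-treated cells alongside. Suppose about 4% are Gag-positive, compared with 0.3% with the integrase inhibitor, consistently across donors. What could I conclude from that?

The fall from 4% to 0.3% with the integrase inhibitor means most of the signal is newly made, integration-dependent Gag, since both samples carry the same input virions. Saquinavir limits infection to one round.

Could spinning or virus contact have activated the cells? Both can trigger some signalling and actin rearrangement, but this falls well short of mitogenic activation, and purified resting cells generally retain their resting phenotype. Your question is also whether added mitogens or cytokines are needed, and none were supplied.

You could conclude that elite controllers' CD4+ T cells, isolated at rest, can support HIV integration and Gag expression after spinoculation without prior mitogen or cytokine treatment.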